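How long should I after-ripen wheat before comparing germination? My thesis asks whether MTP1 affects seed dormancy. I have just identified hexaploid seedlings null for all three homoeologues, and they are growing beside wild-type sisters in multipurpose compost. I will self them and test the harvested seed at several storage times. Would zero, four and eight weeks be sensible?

Those intervals are a reasonable start, but your knockouts are unlikely to produce anything to germinate. Losing MTP1 removes the zinc buffer in wheat stem nodes, so normal compost becomes toxic to the male and female floral organs. Hand pollination will not fix that, and soil with half as much zinc still yields no selfed grain.

While the plants are small, wash off all the compost and transfer them to equal parts sand and perlite. Until maturity, feed three times a week with a full nutrient solution in which ZnSO₄ is cut to 0.005 µM, buffered with 2.5 mM MES at pH 5.8. Standard feed contains about a hundred times that much zinc.

Treat the wild types identically, or maternal nutrition will confound your dormancy comparison. Just before flowering, put some pollen in iodine. It should turn black. If it lacks starch, measure anther zinc before changing the feed. This approach is supported in only one cultivar, so verify seed set in yours before planning the storage series.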